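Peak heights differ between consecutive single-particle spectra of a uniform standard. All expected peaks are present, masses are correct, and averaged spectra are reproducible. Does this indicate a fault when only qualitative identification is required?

No, this is normal for single-particle spectra, and your instrument is fit for qualitative identification. Even in a uniform standard, each particle differs slightly in size, orientation and the energy it receives during ionisation, so both total signal and peak ratios vary. Correct masses, complete peak sets and reproducible averages are the evidence that matters.

For routine work, I would do the following:

1. Identify particles by peak positions and combinations of peaks, using heights only as a loose guide. Isotope ratios are useful support because they vary much less than ratios between elements.
2. Compare integrated peak areas normalised to total ion signal, which removes much of the overall scatter.
3. Build each reference from roughly 50 to 100 spectra taken under conditions similar to your samples, and keep the individual spectra so that you know the normal spread.
4. Be cautious with the weakest and strongest events, since minor peaks can drop into the noise and major ones can saturate.

If two materials share the same peaks and differ only in proportions, compare groups of particles, because one spectrum may not separate them.

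Run the standard at the start of each session, and investigate only if the averages drift, peaks broaden or expected peaks begin to disappear. Otherwise, carry on with your current settings.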